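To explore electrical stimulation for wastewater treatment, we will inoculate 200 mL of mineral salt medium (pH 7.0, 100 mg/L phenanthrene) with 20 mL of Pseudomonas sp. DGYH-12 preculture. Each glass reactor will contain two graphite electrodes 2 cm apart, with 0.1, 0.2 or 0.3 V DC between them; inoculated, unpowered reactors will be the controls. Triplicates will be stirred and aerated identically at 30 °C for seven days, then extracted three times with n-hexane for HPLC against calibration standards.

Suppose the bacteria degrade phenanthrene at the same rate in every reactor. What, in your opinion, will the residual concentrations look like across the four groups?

Suppose we found less phenanthrene in the powered reactors and wrongly credited the bacteria. Working backwards, we would need a loss that depends on voltage, because our unpowered controls share everything else.

The obvious candidate is destruction at the electrodes. But oxidising phenanthrene directly takes an anode potential well above a volt on the hydrogen scale, and we are applying at most 0.3 V across two similar graphite electrodes. Both should remain within a few tenths of a volt of their resting potential, far short of oxidising the ring system or generating hydroxyl radicals from water. Traces of cathodic peroxide are conceivable, but each reactor contains about 20 mg of phenanthrene, so even a 10% difference means removing 2 mg. Such weak peroxide chemistry is unlikely to do that.

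Now let's step back to recovery. Phenanthrene dissolves to only roughly 1 mg/L, so most begins as solid, and some will stick to graphite, glass and cells or leave with the air. Those losses could be appreciable and would make disappearance overstate biodegradation. However, our controls have the same electrodes and aeration, and such a small voltage should barely change the sorption of a neutral molecule. We would get a shared offset with little trend. Extracting the whole reactor contents and rinsing the electrodes and walls with hexane limits the recovery loss and avoids unevenly sampling crystals.

If the bacteria degrade phenanthrene at the same rate everywhere, we should therefore find essentially the same residual concentration at 0, 0.1, 0.2 and 0.3 V, within replicate scatter and with no ordering by voltage. All four will lie below the starting value, which is about 91 mg/L after dilution by the inoculum, assuming it carries no phenanthrene. How far below depends on the common degradation rate and the shared physical losses.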